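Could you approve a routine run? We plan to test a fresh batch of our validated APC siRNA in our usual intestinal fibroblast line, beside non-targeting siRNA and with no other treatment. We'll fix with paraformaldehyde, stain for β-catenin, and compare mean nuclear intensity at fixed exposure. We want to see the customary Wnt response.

You are reading a signal from brightness in one compartment, which misleads if a treatment can supply more protein without sending that signal. TGFβ can do this in fibroblasts, raising nuclear and even "active" β-catenin with no Wnt transcription. Labs disagree about that, so anyone using TGFβ should check the per-cell nuclear:cytoplasmic ratio, which can dip slightly while nuclei brighten.

Your only treatment, however, is APC knockdown. It activates the pathway by preventing β-catenin destruction, and raises both nuclear intensity and the ratio. The extra protein is the very response you're testing for.

Run it as written. Outline nuclei with DAPI, keep the exposure constant, and take brighter nuclei than in the non-targeting wells as the expected response.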